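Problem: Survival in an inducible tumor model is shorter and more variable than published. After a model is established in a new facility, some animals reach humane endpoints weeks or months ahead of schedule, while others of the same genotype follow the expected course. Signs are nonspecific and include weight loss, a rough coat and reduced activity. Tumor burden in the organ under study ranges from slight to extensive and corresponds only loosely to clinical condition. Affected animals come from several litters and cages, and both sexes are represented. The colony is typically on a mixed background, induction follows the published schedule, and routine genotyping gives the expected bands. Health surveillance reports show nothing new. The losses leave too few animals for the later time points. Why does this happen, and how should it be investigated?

The likeliest cause is disease in another organ, because tumor burden at the intended site does not explain the illness. Many Cre drivers recombine elsewhere or leak before induction, producing easily missed oral, gastric, lung or thymic tumors. Segregating background genes, a different microbiota and differences in delivered dose can all change how often this happens. Less likely causes are induction injuries, such as oil peritonitis, and infections outside the surveillance panel.

Start with complete necropsies of three to five affected animals and matched controls, including the mouth, neck, chest, entire gut, brain and marrow, plus blood counts and chemistry. Test lesions for the recombined allele, and check pre-induction ear samples for germline recombination, which routine genotyping can miss.

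Controls help separate the causes. Illness in uninduced carriers indicates leak, while illness in induced Cre-negative animals implicates the procedure or environment. Illness confined to induced carriers suggests off-target recombination, or Cre toxicity if Cre-only animals also sicken.

Depending on the result, lower the dose, induce locally, correct the dosing technique or replace the breeders. If losses persist, backcross or use a more restricted driver or viral Cre. Meanwhile, weigh twice weekly, offer soft food, bring time points forward and size cohorts from local survival, reporting early losses by cause.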